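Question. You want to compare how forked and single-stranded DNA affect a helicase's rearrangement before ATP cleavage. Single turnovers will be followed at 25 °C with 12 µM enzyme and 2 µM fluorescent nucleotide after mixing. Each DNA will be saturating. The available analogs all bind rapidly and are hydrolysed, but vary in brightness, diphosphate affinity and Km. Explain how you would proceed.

Model answer. Unequal DNA binding is the obvious worry, but saturation removes it. More troublesome is that one intensity reports several molecular states, and pooling unlike responses can bury a strong one. In genetics, a regulator's effect in one cell type can similarly vanish when DNA regions from a whole tissue are analysed together.

Here brightening from the rearrangement is pooled with dimming from diphosphate release. A DNA that weakens product binding might falsely seem to prevent the rearrangement.

I would therefore measure diphosphate Kd on both DNAs and choose the analog with values furthest below 12 µM. Retention is roughly [E]/([E] + Kd), so 90% requires about 1.3 µM or less. Because a rate-limiting rearrangement and cleavage will have identical observed rates, I would then repeat with similarly labelled ATPγS, verifying negligible cleavage. A surviving slow rise would indicate that the rearrangement comes first.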